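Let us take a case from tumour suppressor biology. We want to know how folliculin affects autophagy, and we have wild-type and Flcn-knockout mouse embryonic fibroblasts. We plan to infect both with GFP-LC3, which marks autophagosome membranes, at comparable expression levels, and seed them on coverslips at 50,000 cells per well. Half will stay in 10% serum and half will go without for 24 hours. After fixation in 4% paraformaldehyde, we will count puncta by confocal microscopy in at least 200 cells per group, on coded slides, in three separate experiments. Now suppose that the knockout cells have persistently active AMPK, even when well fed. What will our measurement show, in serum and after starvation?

Let's start with AMPK. It activates ULK1 and restrains mTORC1, both of which favour autophagosome formation. Wild-type cells in serum have little of this drive, while our knockouts already have it switched on.

The number of puncta reflects both formation and removal, so could we be looking at blocked clearance? To explain a doubling alone, autophagosomes would have to persist about twice as long. Folliculin does act at lysosomes, but its loss tends to activate TFEB and TFE3, which promote lysosomal and autophagy genes. With AMPK also driving formation, a major block is the less likely explanation. A short bafilomycin treatment would let us establish flux: with increased formation, knockouts should accumulate puncta faster than wild type.

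We might also worry about GFP-LC3 aggregates. These would have to form preferentially in knockouts, which is unlikely to dominate at comparable, moderate expression.

So in serum we expect mostly diffuse GFP-LC3 with few puncta in wild type, and clearly more puncta per cell in knockouts. After 24 hours without serum, wild-type counts should rise. Knockouts should remain high, probably still above wild type, but with a smaller fold increase because part of the response is already engaged. The fed comparison should give the clearest difference, consistent with folliculin normally restraining autophagy.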